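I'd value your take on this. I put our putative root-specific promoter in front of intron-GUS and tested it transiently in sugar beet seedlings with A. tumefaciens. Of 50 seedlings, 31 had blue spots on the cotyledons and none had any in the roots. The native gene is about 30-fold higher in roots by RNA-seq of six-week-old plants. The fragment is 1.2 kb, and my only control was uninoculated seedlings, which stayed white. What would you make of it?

I wouldn't reject the promoter on this. The likeliest explanation for the white roots is that they were barely transformed, since A. tumefaciens often delivers much better to cotyledons. Uninoculated seedlings rule out endogenous staining, but can't show that T-DNA reached the roots.

The blue spots are real plant expression, given the intron, but may reflect only weak activity. Transient assays deliver many copies, GUS accumulates, and a nearby 35S enhancer in the vector can override specificity. The native gene may also be active in young cotyledons, as 30-fold enrichment at six weeks says little about seedlings. Missing regulatory elements outside your 1.2 kb would be my last suspect.

I'd repeat it alongside 35S-intron-GUS and promoterless intron-GUS in the same backbone, with about 20 seedlings each and identical staining times. Also run qPCR for the native gene in cotyledons and roots of that age. If 35S leaves the roots white too, delivery is the problem. If the promoterless construct gives spots, change the backbone. If 35S stains roots well and the native gene is already root-enriched, try 2 to 3 kb including the 5' UTR.

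Should delivery be the obstacle, A. rhizogenes hairy roots will test root activity within several weeks. Showing specificity will ultimately take stable lines, for which Arabidopsis is a quicker, if imperfect, stand-in.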